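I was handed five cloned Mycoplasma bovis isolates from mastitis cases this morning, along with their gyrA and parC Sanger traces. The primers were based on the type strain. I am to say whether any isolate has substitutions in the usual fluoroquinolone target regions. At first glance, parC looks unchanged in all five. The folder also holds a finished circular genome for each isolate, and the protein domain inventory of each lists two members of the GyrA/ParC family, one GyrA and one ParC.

The main job is to align each translated read with its reference and get the codon numbering right. I will use genetic code 4 and inspect GyrA 70–90 and ParC 67–87, numbered as in E. coli, checking every difference on both strands.

Is there any reason to distrust an unchanged parC? There would be if the cells held another version that my primers skipped. That happens in M. bovirhinis, where a divergent parC′ often carries the only Ser80 substitution and has to be amplified separately. But I have finished genomes for these very isolates, and a domain inventory would pick up even a homolog that divergent. Each has a single ParC. My traces therefore cover the only copy, and I have no further primers to design.

I will tabulate the substitutions from the existing reads and record ParC as wild type across that region wherever it matches. If someone later wants susceptibility estimates, I will use evidence from M. bovis itself or ask for MICs.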